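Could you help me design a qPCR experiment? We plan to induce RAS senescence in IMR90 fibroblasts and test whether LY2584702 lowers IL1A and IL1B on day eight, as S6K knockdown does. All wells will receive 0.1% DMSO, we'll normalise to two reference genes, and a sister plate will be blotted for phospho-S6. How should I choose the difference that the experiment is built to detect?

Solvent effects are the usual concern, but matching the DMSO across wells takes care of them. I'd look harder at "as S6K knockdown does", because there you are letting one intervention set your expectations for another.

Removing a protein and inhibiting it need not have equal consequences. A marker can show that one of its activities has fallen without telling you how far a different output will follow.

Here it would be natural to take the knockdown's effect as your target and a blank phospho-S6 lane as assurance of reaching it. You would then run too few inductions, and could mistake a small response for none.

In RAS-senescent human fibroblasts, phospho-S6 doesn't track the cytokines. Knocking down either S6K1 or S6K2 lowers them while barely changing the marker, whereas LY2584702 suppresses the marker and lowers IL1A and IL1B only slightly. Nobody knows why.

So unless you have numbers for this compound and these transcripts, design for a 20% reduction, or 0.32 cycles. That is a planning judgment, and you may detect no change. Split several independent pilot inductions between vehicle and 2 µM drug, refreshed every two days, and find the standard deviation, s, of the paired ΔCt differences. For 80% power at two-sided α = 0.025 per gene, run about 9.5(s/0.32)² + 3 pairs. Include combined S6K1/2 knockdown and 25 nM Torin1, so that a weak drug response can be read beside treatments that should work.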